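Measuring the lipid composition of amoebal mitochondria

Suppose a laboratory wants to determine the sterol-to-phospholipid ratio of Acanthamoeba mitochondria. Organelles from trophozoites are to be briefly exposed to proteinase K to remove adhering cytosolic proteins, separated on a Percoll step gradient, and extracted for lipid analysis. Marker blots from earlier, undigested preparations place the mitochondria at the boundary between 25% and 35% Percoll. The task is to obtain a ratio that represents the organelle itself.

The ratio depends above all on which fraction is extracted. After digestion, intact mitochondria can settle a step deeper, at 35%/50%. The likely explanation is that the enzyme cuts proteins linking them to buoyant membranes from other organelles. Extracting the familiar upper band could therefore measure mostly foreign lipids, and any plasma membrane there would inflate the sterol value.

Begin by making 50% Percoll in 0.28 M sucrose from equal volumes of stock Percoll and double-strength buffer. Prepare the lighter solutions with isotonic buffer. Build two gradients, each with 2 mL of 50% beneath 2 mL of 35% and 4 mL of 25%. Their starting densities are only about 1.10, 1.08 and 1.07 g/mL, so a slight gain in density can move a band a whole step.

Wash the organelles free of inhibitors and set aside an untreated portion. Incubate the remainder with proteinase K for 10 minutes at room temperature, using a dose that removes surface proteins but leaves the intermembrane space protected. Stop by chilling, adding PMSF to 0.5 mM, and diluting with two volumes of cold inhibitor-containing buffer. Sediment at 12,000 g for 6 minutes and resuspend gently.

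Centrifuge the two portions on their gradients at about 42,000 g for 60 minutes at 4 °C in swinging buckets. Recover about 2 mL from each interface by side puncture. Dilute each fraction with 12 mL of isotonic buffer and sediment at 15,000 g for 10 minutes.

Choose the fraction for extraction using mitochondrial and contaminant markers, and verify intact membranes by electron microscopy. These checks matter because the evidence for the shift comes from a single strain, and a deeper band is not necessarily pure. Only then extract the lipids and divide moles of sterol by moles of phospholipid.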